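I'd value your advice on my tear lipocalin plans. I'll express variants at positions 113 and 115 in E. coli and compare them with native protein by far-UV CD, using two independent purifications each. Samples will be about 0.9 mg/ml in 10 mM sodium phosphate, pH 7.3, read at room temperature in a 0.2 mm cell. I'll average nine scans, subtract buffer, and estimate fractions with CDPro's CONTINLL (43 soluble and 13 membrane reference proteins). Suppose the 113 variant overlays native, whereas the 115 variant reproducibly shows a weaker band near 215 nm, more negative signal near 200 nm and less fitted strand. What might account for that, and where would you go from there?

The band near 215 nm mainly reports the lipocalin's β-barrel, while negative signal near 200 nm is typical of disordered chain. A concentration error would scale the whole spectrum, so it couldn't weaken one negative feature while deepening the other, and agreement between purifications argues against a bad preparation.

Could the membrane proteins in the reference set be skewing the fit? They might shift the absolute fractions a little, but all three proteins are fitted against the same set, and the difference is already there in the spectra before any fitting. The reference set can stay as it is.

Residues 113 and 115 should point to the same side of a strand, but their packing contacts can differ considerably. I'd conclude that the 113 substitution leaves secondary structure essentially intact, while the 115 substitution disrupts packing or strand propensity, giving less β-structure and more disorder. I'd go on to near-UV CD and thermal or urea unfolding alongside native protein, to see whether that reflects local fraying or a destabilized barrel.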